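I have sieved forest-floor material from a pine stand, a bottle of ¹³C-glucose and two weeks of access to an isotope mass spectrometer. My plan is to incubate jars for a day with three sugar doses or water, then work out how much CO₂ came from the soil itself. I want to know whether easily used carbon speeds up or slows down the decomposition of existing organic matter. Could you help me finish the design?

Add a parallel ¹⁵N pool dilution assay. Microbes can switch to respiring glucose while dismantling organic matter for nitrogen, so CO₂ alone may point in the wrong direction. Net ammonium change will not help, because uptake hides production.

1. Sample gas at 4 and 24 hours. With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
2. Prepare three matching jar sets at equal moisture, including controls. Mix in 99 atom% ¹⁵NH₄Cl at only 3 mg N/kg, since nitrogen can dampen the response.
3. Extract at 0, 4 and 24 hours, shaking 10 g in 50 mL of 1 M KCl for an hour.
4. Filter, diffuse with MgO onto acid traps for three days, and measure ammonium-N per soil mass (M) and ¹⁵N atom% excess (E).
5. Calculate gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Pilot your highest dose to check that ammonium stays measurable. Report each flux as amended minus control. Agreement strengthens your conclusion. If native respiration falls while mineralisation rises, report decoupling, which suggests faster breakdown without proving it.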